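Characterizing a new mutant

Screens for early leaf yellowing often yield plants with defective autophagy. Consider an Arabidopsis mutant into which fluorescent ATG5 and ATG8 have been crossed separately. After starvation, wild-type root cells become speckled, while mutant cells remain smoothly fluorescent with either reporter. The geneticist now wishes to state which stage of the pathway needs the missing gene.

Smooth fluorescence shows only that no cluster outshines the background. The proteins may remain, or accumulate, on tiny membranes, so images can implicate too early a stage. Pellet membranes from identically starved roots without detergent, and compare early proteins, normalized to PIP2;7, between genotypes. Separately, measure lipidated ATG8 on a urea gel. Pellet losses with steady totals support failed recruitment or retention. Retained proteins with reduced lipidation suggest a block after binding, at or before lipidation. If both are preserved, suspect faulty assembly that spares lipidation.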